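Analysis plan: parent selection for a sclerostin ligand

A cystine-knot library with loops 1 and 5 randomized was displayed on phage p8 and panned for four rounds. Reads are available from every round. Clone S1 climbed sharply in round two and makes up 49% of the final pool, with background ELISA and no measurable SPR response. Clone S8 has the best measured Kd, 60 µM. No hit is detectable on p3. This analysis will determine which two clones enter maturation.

Data like these can arise because each phage carries many peptides on p8, and avidity over repeated rounds enriches interactions too weak for ELISA or SPR. Fast growth is also possible, but requiring a positive assay could eliminate the best parent, since starting affinity need not predict room for improvement.

1. We will advance S1 alongside S8, recording it as strongly enriched, unconfirmed and provisional. This decision matters most.

2. We will titrate S1 phage to seek a usable signal, then add S8 peptide. Inhibition will suggest overlapping sites, while its absence will leave another site possible.

3. Each non-cysteine position, in every loop, will be replaced individually with NNK. We will pan the pooled variants for two rounds and compare amino acid frequencies at each position before (F0) and after (F1). Gains score (F1−F0)/(1−F0), and losses score (F1−F0)/F0.

4. Conserved positions may support binding or folding, and preferences outside loops 1 and 5 will suggest additional contacts. We will drop S1 if panning without sclerostin gives the same recovery and preferences.

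5. Each untouched loop will be fully randomized in its own library, with loops 1 and 5 fixed. These libraries will stay on p8, since monovalent display can lose weak binders.

6. About ten improved clones will move to p3. Those exceeding twice ELISA background will seed libraries with promising secondary loops fully randomized and loops 1 and 5 softly randomized (70:10:10:10 nucleotide mixtures, about 50% mutation per residue). If none is detectable, we will continue on p8 or change parents.

7. Several descendants will be synthesized, folded and measured by SPR, because similar ELISA signals can conceal very different affinities.

Evidence for this approach is thin and does not separate the effect of the parent from that of the strategy. Retaining S8 gives us a fallback and a comparison.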